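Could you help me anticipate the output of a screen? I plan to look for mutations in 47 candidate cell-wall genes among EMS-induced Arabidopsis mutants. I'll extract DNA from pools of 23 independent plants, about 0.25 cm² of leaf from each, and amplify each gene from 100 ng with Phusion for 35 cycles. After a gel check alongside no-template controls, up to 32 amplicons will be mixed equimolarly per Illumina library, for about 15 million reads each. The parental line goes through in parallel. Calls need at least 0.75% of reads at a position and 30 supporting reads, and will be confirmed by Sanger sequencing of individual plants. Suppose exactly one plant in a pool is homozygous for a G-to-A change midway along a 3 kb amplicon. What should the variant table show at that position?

Let's begin with what the sequencer counts, which is amplicon molecules carrying A or G. Those reflect the genome copies entering the PCR. One homozygous plant supplies 2 of 46 alleles, or about 4.3%, and 100 ng holds roughly 700,000 haploid genomes, so sampling hardly moves that figure. A substitution midway along the amplicon should not affect priming. With 32 different 3 kb amplicons and reads of roughly 100 bases, fragmentation and sequencing give us around 15,000-fold coverage.

What could hide the signal? Equal leaf areas do not give equal DNA, because cell size, endoreduplication and extraction efficiency vary, perhaps especially in cell-wall mutants. But our plant would need to contribute about sixfold less than average to fall below 0.75%. With comparable leaves, roughly twofold variation is more plausible, which shifts the percentage without losing the call. Coverage could also fall about twentyfold before we dropped below 30 supporting reads.

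Now suppose no plant carried the change. We would still see a few A reads, typically around 0.1% or less after quality filtering, mostly from sequencing error. Phusion errors at any one position should be much rarer, and even a first-cycle mistake is diluted among hundreds of thousands of templates. An error-prone sequence context or a co-amplified paralogue could give a larger signal, but it should also appear in the parental line, as would a pre-existing difference from the reference.

So we should see a clear G-to-A call at about 4.3%, plausibly 2 to 8%, supported by roughly 650 of 15,000 reads across both orientations, with only background in the parent. It will be listed as C-to-T if the reference uses the other strand. The fraction alone will not establish zygosity, but Sanger sequencing should show one plant with a clean A peak and 22 with G.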